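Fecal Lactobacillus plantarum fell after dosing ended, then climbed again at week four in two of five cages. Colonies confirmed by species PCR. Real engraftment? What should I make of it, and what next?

It could be engraftment, but my best bet is low-level persistence amplified by coprophagy in those two cages. L. plantarum usually washes out of conventional mice within about a week, and one shedding mouse can reseed its cagemates, so count this as two of five cages, however many mice were positive.

The next possibility is a different L. plantarum from the mice or their feed, which species PCR would also detect. Accidental reintroduction is third, especially if those cages were handled after dosed animals or cultures. If the rise was under about a log or rests on a few colonies, it may just be sampling noise.

Check strain identity first. Run five to ten colonies per rebound cage beside your dosing stock using strain-specific PCR or rep-PCR, and freeze the isolates now. Sequencing one or two per cage will settle an ambiguous fingerprint. Test any baseline pellets and undosed controls, plate some chow, and check for a new feed lot or a shift in sampling relative to cage changes. A different strain means the rebound is background, while a match leaves persistence or re-exposure.

To separate those, house three or four positive mice singly, with clean cages daily for a week and wire floors if your protocol allows, since mice also eat their own pellets. Plate feces as CFU per gram at the same time of day, three times weekly for two to three weeks. Steady counts support engraftment, whereas a fall to the detection limit suggests recycling. Enrich pellets from the other three cages in MRS broth to look for carriage below that limit. At the endpoint, plate washed forestomach, ileum and cecum separately from their contents to locate any reservoir.

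For the repeat, use a spontaneous rifampicin-resistant derivative that grows like the parent, with more cages of two mice each and undosed controls. Follow them for six to eight weeks, and change gloves between cages.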